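Living material remembers how it was kept, and a uniform assay doesn't wipe that memory. I've been reading about two examples.

Insulin-producing cells purified from adult rats can divide when given glucocorticoids, but may lose that response within a week in serum-free culture. They are still alive, so a late dose makes an active compound look useless. The cause is unknown.

Slices of mature brain organoids attach to coated glass when fresh, yet can fail after floating for a few days. Possibly the cut surface heals over. Both times, an apparently empty interval costs the ability being tested.

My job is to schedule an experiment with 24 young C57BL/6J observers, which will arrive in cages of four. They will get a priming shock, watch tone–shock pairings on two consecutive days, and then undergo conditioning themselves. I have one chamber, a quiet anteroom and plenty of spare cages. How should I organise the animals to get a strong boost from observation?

My schedule has intervals too, and whatever happens in them may come into the chamber with the mouse. The day before and the night between sessions match the culture time, while fear learning matches division or attachment. If I filled the spare cages with lone mice, I could underestimate what observation does. Unlike the cells and slices, though, my animals need company during the wait, so hurrying isn't the remedy.

That is a particular fact about C57BL/6J observers, unexplained and thinly documented: isolation from 24 hours before observation weakens their later acquisition, however attractive it seems for raising social interest. I'll keep the foursomes together for three weeks, move them intact into clean cages a day ahead, and reunite them overnight. Outside the procedures, each mouse will be alone only for about 15 minutes before conditioning.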